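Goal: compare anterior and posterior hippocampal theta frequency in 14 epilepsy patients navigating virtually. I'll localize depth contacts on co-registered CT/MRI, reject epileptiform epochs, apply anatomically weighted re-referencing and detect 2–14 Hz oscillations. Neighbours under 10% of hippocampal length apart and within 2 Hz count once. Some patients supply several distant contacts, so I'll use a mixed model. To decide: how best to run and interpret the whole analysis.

The comparison needs contacts to reflect activity near their own positions. Could passive spread make one source appear at several? Re-referencing suppresses widely shared signal, and merging similar neighbours within roughly 4 mm removes the likeliest duplicates. Anterior and posterior sites will typically be centimetres apart. Passive spread also preserves frequency, so any remaining shared source would tend to make sites look alike. It is unlikely to create a frequency difference, and the planned steps are adequate.

I'll express each contact's position as a fraction of that hippocampus's length, from 0 at the anterior tip to 1 at the tail. Using clean navigation epochs, I'll fit the aperiodic background and extract peak frequencies with identical settings everywhere. Each merged set will contribute its mean position and frequency. If slow and fast theta form separate groups, I'll analyse them separately with a boundary fixed before looking at position, since a change in which rhythm is present differs from a shift in its frequency.

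Contacts from one patient are related, so the model needs a patient intercept, plus a random position slope if the data support it. Splitting position into each patient's mean and deviations from that mean lets patients with distant contacts act as their own controls. Hemisphere can enter as a covariate. With 14 patients, I'll use small-sample degrees of freedom and plot individual slopes.

The primary analysis will therefore be a mixed model of peak frequency against continuous position, reporting the slope in Hz per hippocampal length with its 95% confidence interval, alongside anterior and posterior means. A clear positive slope, supported within patients, means theta is faster posteriorly during navigation, and a negative slope means it is faster anteriorly. A narrow interval around zero argues against a meaningful gradient, while a wide one leaves the question open.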